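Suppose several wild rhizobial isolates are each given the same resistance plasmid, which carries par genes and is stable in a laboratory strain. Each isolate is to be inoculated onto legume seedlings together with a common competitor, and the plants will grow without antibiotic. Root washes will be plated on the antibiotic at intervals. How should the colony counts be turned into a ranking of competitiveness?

Most people would simply rank by resistant colonies. Yet a cell forms such a colony only if it still has the plasmid, so

selective count = culturable population × fraction retaining the plasmid.

That ranking is safe when the fraction is near one for every isolate. Some wild bean rhizobia, however, lose the par-stabilised plasmid pGM01 from a fifth to a half of their cells within 20 unselected generations, while a reference strain keeps it. Other combinations may or may not do so, and a decline alone cannot separate the two factors.

The fraction must therefore be measured. Grow each isolate alone for about 20 generations without antibiotic, plate nonselectively and patch about 100 colonies onto antibiotic. The proportion that grows is the retention. For isolates that decline on plants, also patch colonies recovered nonselectively from singly inoculated roots.

A fraction below one makes the count a minimum, and the first alternative to try is a validated chromosomal marker or strain-specific PCR. Rank isolates with retention near 100% directly, and recount the others before rejecting any.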